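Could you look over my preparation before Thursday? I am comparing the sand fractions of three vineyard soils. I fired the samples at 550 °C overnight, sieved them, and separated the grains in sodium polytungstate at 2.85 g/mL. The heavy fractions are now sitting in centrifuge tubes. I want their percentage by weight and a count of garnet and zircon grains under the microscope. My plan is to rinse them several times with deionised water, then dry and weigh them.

Go ahead and rinse. Washing causes trouble when a sodium-saturated heavy fraction still holds organic matter that you mean to measure, because some of it leaves with the water. Your firing has already burned that matter off, and garnet and zircon will not dissolve in a rinse. Leftover salt would only inflate the weights and crust the grains. Wash with deionised water until the conductivity of the rinse approaches that of the fresh water, taking care to keep every grain. Then dry to constant mass, divide by the starting sand mass, multiply by 100, and mount the grains.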